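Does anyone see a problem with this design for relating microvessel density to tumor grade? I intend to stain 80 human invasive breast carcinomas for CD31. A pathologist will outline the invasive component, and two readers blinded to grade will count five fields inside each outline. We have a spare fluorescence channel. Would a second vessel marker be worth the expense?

CD31 alone suits this design. The second marker worth considering in breast is CD36, and its value depends on where the fields lie.

In normal lobules, capillaries can be strongly CD36-positive while showing no CD31 or von Willebrand factor. A comparison against normal breast can then start from an artificially low count. Vessels around ductal carcinoma in situ can show that pattern too. Reports from different labs are mixed, so anyone scoring those areas should test their own assay on a few co-stained sections.

All your fields, however, fall inside the invasive outline. Vessels there express CD31 and largely lack CD36, so the extra channel would barely alter your counts. You are also comparing carcinomas with each other, and no normal baseline enters the calculation.

Keep staining conditions and field selection consistent, have your readers agree on what constitutes one vessel, and exclude CD31-positive cells that aren't vascular, such as plasma cells. Divide the counts by the area scored and test the association with grade. Leave the spare channel empty and proceed with CD31.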